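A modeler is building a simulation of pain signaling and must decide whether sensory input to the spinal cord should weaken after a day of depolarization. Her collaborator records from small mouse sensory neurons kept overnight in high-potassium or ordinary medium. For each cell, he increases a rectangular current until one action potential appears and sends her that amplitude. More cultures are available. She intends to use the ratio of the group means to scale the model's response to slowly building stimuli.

A ratio near one would lead her to leave the input unchanged, although many treated cells might be silent during a gradual stimulus. A simplified account of spike initiation shows why.

Write the available sodium conductance as G × h, where G is the total and h is the fraction not inactivated. Suppose firing requires sufficient depolarization and G × h above some minimum, M.

A rectangular current depolarizes quickly, leaving h near its starting value. If G × h comfortably exceeds M, treatment can reduce G while barely moving the current needed for one spike.

During a slow rise, h falls before threshold is reached. The reserve shrinks, so a reduced G now demands more current or prevents firing altogether. Later spikes in a train face a similar shortage. This explanation remains an inference, which can be probed by comparing sodium current loss under voltage ramps and voltage steps. Three requirements follow from it.

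**Each cell must be tested at both speeds.** Within an hour of washout, take resting potential and input resistance, then hold at −60 mV. Apply ramps lasting exactly 1 s, since slope affects h. Add 10 pA to the peak each sweep until spiking is reliable, up to a 1 nA limit that pilot controls mostly fire below. Then find the minimum effective 1 s step, also in 10 pA increments.

**Testing must continue beyond one spike.** Count spikes at one, two, three and four times that step, and label cells single, repetitive or delayed (at least 100 ms latency at the minimum step).

**Silence must enter the analysis.** The cells with the least reserve are the likeliest to fail on ramps. Provided they spike to steps, retain them as censored at 1 nA. Compare the required ramp currents with and without them, and compare responding fractions using Fisher's exact test.

She should fit the model to the ramp currents, failure fractions and spike counts together.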